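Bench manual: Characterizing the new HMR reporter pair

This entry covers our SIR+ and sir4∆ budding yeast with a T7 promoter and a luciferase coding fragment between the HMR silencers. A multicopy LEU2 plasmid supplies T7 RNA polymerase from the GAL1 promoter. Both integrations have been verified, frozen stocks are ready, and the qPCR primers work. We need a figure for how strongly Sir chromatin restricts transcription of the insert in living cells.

A quick measurement from galactose-grown cultures could suggest that HMR is barely protected. Repression on the order of a hundredfold soon after induction can dwindle to a few fold with continuous exposure. The reason for this leak is unsettled, but controlling exposure matters more than anything else below.

1. **Keep galactose out of all plates and starters.** Exposure begins as soon as polymerase is made.
2. **Start three independent overnights per strain** at 30°C in leucine-free synthetic medium with 2% raffinose. Glucose would slow induction. Include empty-vector controls, because derepressed HMR makes background RNA without T7 polymerase.
3. **Dilute to OD600 0.15 in raffinose and grow to 0.7.** Remove an uninduced sample to define the baseline.
4. **Add one volume of warm 20% galactose to nine volumes of culture.** Collect at 0.5, 1, 2, 4 and 8 hours to capture both protection and escape. Maintain OD600 at 0.7–0.8 with warm galactose medium.
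5. **Spin and snap-freeze promptly** to preserve each time point. Store separate RNA and protein pellets at −80°C.
6. **Run RT-qPCR on randomly primed total RNA.** The transcripts seem only partly polyadenylated, and reporter protein is not a usable readout.
7. **Immunoblot for polymerase in both strains at every time.** Unequal induction could imitate silencing.
8. **Dilute sir4∆ RNA to find the detection limit.** A SIR+ signal below it supports only a lower bound on repression.
9. **Calculate (reporter/control in sir4∆) ÷ (reporter/control in SIR+) at each time.** Quote the two-hour value, labeled with its time, provided a pilot shows strong sir4∆ expression with SIR+ near baseline. Evidence for this timing is limited to one locus and expression design.

The ratio cannot separate blocked binding from inhibition after binding, and it should not be extended to other promoters. Gal4-driven transcription, for example, can escape strong repression even early.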